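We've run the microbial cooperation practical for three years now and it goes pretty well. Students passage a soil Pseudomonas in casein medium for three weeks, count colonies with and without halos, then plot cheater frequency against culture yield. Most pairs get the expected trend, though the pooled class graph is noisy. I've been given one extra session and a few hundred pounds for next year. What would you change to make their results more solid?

I'd spend the extra session on a defined mixture experiment. Evolved lines differ in more than cheater frequency, so known mixtures give students a direct test of whether cheaters reduce yield.

1. Beforehand, freeze a producer and a stable halo-negative isolate, and pilot the experiment.
2. Have students mix washed cells at 0, 10, 25, 50, 75 and 100% cheaters, all at the same starting OD, with at least three replicates across the class. Read yields at a regular session, after a fixed growth period such as 48 hours.
3. Run the same mixtures in casamino acids. The trend should largely disappear when protease isn't needed.
4. Tighten the existing measurements with one medium batch, fixed volumes and a fixed halo scoring time. Score 100 to 200 colonies per sample across several plates, since merging halos hide cheaters.
5. Pool raw counts in a shared sheet and colour the graph by pair, which exposes systematic differences.

Spend the money on extra plates, casamino acids and a multichannel pipette if you lack one. Casein cloudiness can distort OD, so use CFU for yield if your medium is turbid.

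If preparation time is tight, use the session for replicate endpoint measurements instead, with each pair expressing yield relative to an ancestor grown alongside.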